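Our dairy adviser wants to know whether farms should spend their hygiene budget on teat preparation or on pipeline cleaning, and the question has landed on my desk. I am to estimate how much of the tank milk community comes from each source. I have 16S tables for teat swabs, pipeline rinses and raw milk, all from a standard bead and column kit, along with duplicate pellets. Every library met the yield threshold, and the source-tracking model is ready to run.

The model will turn genus proportions into spending advice, so I need to trust those proportions first. Passing a yield threshold doesn't establish that. Milk extracted by force alone tends to show fewer staphylococcal and streptococcal reads and less Shannon diversity than milk digested beforehand. Those genera can come from teats, so my source estimates could move.

I'll go back to the duplicates. They need half an hour in lysozyme and mutanolysin at 37 °C, another half hour with proteinase K at 55 °C, and ten minutes at 70 °C before beads and column.

More force could simply trade one distortion for another. To set the beater, I'll digest a defined mix of intact Staphylococcus, Streptococcus, Corynebacterium and Gram-negative cells, try a brief slow run and a long fast one, and use whichever recovers the input proportions better.

The enzyme benefit isn't seen everywhere, and swabs and rinses need separate validation. I'll split material of each type into digested and undigested replicates and check whether profiles and source estimates differ beyond replicate noise. My recommendation can wait until then.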